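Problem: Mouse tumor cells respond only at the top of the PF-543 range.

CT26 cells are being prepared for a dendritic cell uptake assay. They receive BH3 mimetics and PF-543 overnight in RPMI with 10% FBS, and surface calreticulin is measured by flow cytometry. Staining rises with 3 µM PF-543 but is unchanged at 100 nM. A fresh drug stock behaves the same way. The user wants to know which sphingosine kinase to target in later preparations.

Possible cause: FBS contains sphingosine-1-phosphate (S1P), which can stimulate receptors and enter cells even when their own SphK1 is fully blocked. Although PF-543 reaches SphK2 at micromolar doses, this pattern leaves the isoform unassigned. Verifying enzyme inhibition or ruling out drug binding to serum does not address the outside supply.

Remedy: Repeat the test in delipidated serum.

1. Grow the plated cells in complete medium for 24 hours, then rinse them.
2. Give all treatments in 5% delipidated FBS. Treat a parallel set in 5% ordinary FBS, preferably from the same lot.
3. Find a submaximal stimulus for each set, as delipidation may increase sensitivity. Try 0.25 µM ABT-263 plus 0.125 µM AZD-5991 in delipidated serum, adjusting for your mouse cells.
4. Titrate PF-543 with and without the stimulus for 20–24 hours. Base the decision on 100 nM, and regard 5 µM as nonselective.
5. For each medium, divide the calreticulin signal with stimulus plus PF-543 by the signal with stimulus alone.

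Interpretation: A ratio reproducibly above one at 100 nM in delipidated serum supports SphK1 inhibition being sufficient there. Turn to SphK2 or off-target explanations if micromolar doses are still needed after lipid removal and you have confirmed that SphK1 is inhibited.

Verification: Measure S1P in your ordinary medium and restore that concentration, bound to albumin, to the delipidated medium. The low-dose effect should shrink if S1P was hiding it. Confirm the isoform by knockout or overexpression, also in delipidated serum. Micromolar ABC294640 is unsuitable as a selective SphK2 control because it engages SphK1 too.

Caution: Support for this explanation is limited to one human cell line and lacks S1P add-back. Delipidation also removes other lipids and may alter free drug levels, so complete these checks in CT26 before choosing a target.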